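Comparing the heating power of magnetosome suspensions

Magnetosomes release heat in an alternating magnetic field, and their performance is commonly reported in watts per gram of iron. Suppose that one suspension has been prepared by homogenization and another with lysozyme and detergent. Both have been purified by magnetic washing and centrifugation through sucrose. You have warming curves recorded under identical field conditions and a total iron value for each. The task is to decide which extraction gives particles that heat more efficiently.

Establish what the iron belongs to before dividing by it. Bacteria that escape lysis can persist through both magnetic washing and a 60% sucrose cushion, and magnetite may account for just 25–45% of their iron. A poorly lysed preparation can therefore seem to yield more material while heating less per gram.

Count cells with a permeant DNA stain before and after disruption, and call the surviving fraction u. Then estimate:

Total iron / free magnetosome iron = 1 + k × u / [f × (1 − u)].

Let f, the magnetite share, span 0.25–0.45, and let k, the recovery of cells relative to free particles, span 0–1. With equal recovery, 90% lysis inflates the denominator by about 25–45%, whereas 99% lysis adds only 2–4%.

These are calculated estimates, and crystals inside cells can also produce heat, so do not simply rescale the result. Search many low-magnification electron microscopy fields for whole bacteria. If you find them, disrupt and purify again, then repeat both the iron assay and the warming curve. Compare heating power only between cell-free suspensions.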